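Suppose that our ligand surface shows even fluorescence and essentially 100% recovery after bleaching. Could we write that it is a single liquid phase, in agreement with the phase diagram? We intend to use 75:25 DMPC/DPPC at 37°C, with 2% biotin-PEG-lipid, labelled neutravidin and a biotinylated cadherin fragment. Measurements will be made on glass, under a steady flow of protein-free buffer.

A referee might suspect that fresh protein from solution refills the spot, but your buffer flow removes that supply.

The weaker link is the step from "everything can move" to "everything is alike". Transport goes to completion through any connected network, however many islands it surrounds. Nor can data on a starting material exclude islands in the finished product when a transition lies close by.

Your phase diagram is for lipids without protein, and your mixture is only several degrees above melting. In this range, neutravidin binding can apparently bring out gel domains too small for light microscopy, while the anchors remain free to circulate. You would obtain exactly the result you describe with either one phase or two, and so risk overstating fluidity.

On that evidence, write that the ligands are mobile in a connected fluid that may contain gel nanodomains. For the stronger claim, collect atomic force images about 3 µm wide at 37°C, before coupling and after an hour at your experimental protein loading. Also compare diffusion with coated pure DMPC and neighbouring mixtures, keeping glass, anchor fraction and loading alike. New domains and reproducibly slower diffusion would argue against one phase. The known limits rest on thin evidence, so find your own plateau and work well inside it, probably near 90% DMPC.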